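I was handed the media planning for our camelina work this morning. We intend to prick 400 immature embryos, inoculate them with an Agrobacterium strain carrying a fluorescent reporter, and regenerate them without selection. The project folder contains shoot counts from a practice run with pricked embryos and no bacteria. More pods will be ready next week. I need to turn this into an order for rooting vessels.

The usual move would be to take the practice yield and subtract something for infection damage, but that could push my estimate in the wrong direction. Pricked camelina embryos can make two to three times as many shoots once inoculated. Testing bacteria on intact embryos would not warn me, since the gain seems to require both treatments. The evidence is preliminary, so I should check our line.

I will excise next week's embryos at 1.2–1.6 mm and pre-culture them for three days. My first priority is three dishes of 20 that are pricked and immediately inoculated. Matching sets will be untreated, pricked only, inoculated only, and pricked with mock inoculation, the last to distinguish bacteria from handling. All will get 150 mg/L Timentin after co-cultivation and no hygromycin.

My estimate will be 400 times the combined treatment's ten-week shoots per starting embryo. If the order cannot wait, I will allow three per embryo, or 1,200 shoots, and recount during elongation before pouring. That figure does not predict how many will be transgenic.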